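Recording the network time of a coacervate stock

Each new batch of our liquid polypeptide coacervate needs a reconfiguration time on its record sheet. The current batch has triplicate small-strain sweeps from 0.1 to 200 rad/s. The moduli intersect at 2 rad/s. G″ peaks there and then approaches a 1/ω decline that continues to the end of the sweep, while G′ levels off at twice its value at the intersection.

1. Inspect the curves above the intersection before taking its reciprocal. That shortcut understates the network time when an additional fast mode carries more than about a quarter of the slow mode's viscosity, and such samples need a two-mode fit. Here, G″ peaks at the intersection and falls away without a shoulder or upturn, while G′ plateaus at twice the crossing modulus. This is the shape of one Maxwell mode, for which the usual reading is exact.
2. Confirm the frequency units, because confusing hertz with angular frequency changes the answer by a factor of 2π. These sweeps are already in rad/s.
3. Calculate τ = 1/ωx, where ωx is the intersection frequency. A single mode has G′/G″ = ωτ, so equal moduli locate its time directly. This batch gives 0.5 s.
4. Repeat the reading for each sweep, and record the mean and spread so that later batches can be judged against measurement scatter.
5. Enter the temperature and salt concentration alongside the result, since either can shift the relaxation time.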